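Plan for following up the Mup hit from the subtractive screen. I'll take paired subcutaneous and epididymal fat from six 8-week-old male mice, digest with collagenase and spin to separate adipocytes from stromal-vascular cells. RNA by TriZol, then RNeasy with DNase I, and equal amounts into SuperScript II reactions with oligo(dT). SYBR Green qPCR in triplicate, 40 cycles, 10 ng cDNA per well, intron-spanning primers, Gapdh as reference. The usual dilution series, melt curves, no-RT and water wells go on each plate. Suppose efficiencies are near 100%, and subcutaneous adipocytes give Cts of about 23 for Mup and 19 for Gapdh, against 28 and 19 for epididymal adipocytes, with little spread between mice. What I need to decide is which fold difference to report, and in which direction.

With efficiencies near 100%, each cycle represents a doubling. The Mup Ct minus the Gapdh Ct is 23 − 19 = 4 in subcutaneous adipocytes and 28 − 19 = 9 in epididymal adipocytes. Taking epididymal cells as the calibrator gives a ΔΔCt of −5, with the earlier Ct indicating more transcript.

Gapdh could in principle differ between depots, since it responds to adipocyte metabolic state. Here, however, it reads 19 in both from equal RNA inputs, and the entire five-cycle gap is present before normalization. For the reference to be responsible, a roughly 32-fold difference in effective cDNA input would have to be concealed by an equal and opposite difference in Gapdh expression, consistently across mice. That is not credible.

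The Mup genes also form a family of very similar paralogues, which intron-spanning primers and a single melt peak may not distinguish. Amplification of several members is quite likely, but this affects the name given to the signal and leaves the measured depot difference intact. Unless the primers are known to be specific, the result should be described as Mup transcripts detected by that primer pair.

The result to report is about 32-fold higher Mup mRNA in subcutaneous than in epididymal adipocytes, normalized to Gapdh. Equivalently, epididymal cells have about 3% of the subcutaneous level. The confidence interval should be calculated from the six paired ΔΔCt values and then converted to the fold scale.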